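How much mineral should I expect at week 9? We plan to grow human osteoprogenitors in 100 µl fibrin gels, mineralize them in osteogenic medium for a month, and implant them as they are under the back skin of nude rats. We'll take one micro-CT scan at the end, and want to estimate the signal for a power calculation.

**Best answer:** Your estimate depends on an early product surviving a long gap between observations. Wherever removal continues after production slows, a late reading understates what was there. Anaplasma bacteria offer an example: the compartments used to count them inside cells begin emptying within a day, so delayed counts come out low.

Your mineral leaves its medium and gets no added inducer, while the host has nine weeks to remove it. I'd suspect less than you implanted, perhaps none, so a calculation assuming growth could badly overestimate your power.

In mice, precultured gelatin methacryloyl implants without BMP-2 show mineral in weeks 1–3 and lose it after about week 5. The evidence is sparse and the reason unconfirmed, so check fibrin in rats directly. Scan a few implants at baseline, weekly through week 5, and at week 9, using one threshold and a hydroxyapatite phantom. Plan on finishing by week 3 unless retention holds. If week 9 is essential, add BMP-2 at implantation and base your calculation on a pilot that includes it.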